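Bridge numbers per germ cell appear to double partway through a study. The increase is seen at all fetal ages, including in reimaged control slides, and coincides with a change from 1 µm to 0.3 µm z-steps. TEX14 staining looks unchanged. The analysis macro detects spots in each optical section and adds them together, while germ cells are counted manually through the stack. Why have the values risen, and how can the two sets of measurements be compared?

The macro is almost certainly counting each bridge once in every optical section in which it appears. With 0.3 µm steps, the same bridge spans more slices, while the manual germ cell count stays the same. The rise in reimaged controls supports this, and scrolling through a few bridges with the detections overlaid will confirm it. Finer sampling may also catch some dim bridges that previously fell between planes.

The best fix is to reanalyze the raw stacks so that each bridge is one 3D object. Use Fiji's 3D Objects Counter with the correct voxel calibration, or merge detections in consecutive slices that lie within about 0.5 µm laterally. Check against manual counts in several stacks from each setting, watching for split rings and merged neighbors.

To compare the two sets, keep every third slice of the newer stacks, giving 0.9 µm spacing, and run the same 3D analysis on both. Repeating this from each of the three starting slices shows how much sampling matters. Verify the match by imaging a few fields at both 1 and 0.3 µm.

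Avoid simply dividing by two or 3.3, because the inflation depends on bridge size, brightness and orientation, and the older values may be overcounted too. If the raw stacks are gone, reimage the slides or report the batches separately. For future work, keep 0.3 µm steps with 3D counting.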